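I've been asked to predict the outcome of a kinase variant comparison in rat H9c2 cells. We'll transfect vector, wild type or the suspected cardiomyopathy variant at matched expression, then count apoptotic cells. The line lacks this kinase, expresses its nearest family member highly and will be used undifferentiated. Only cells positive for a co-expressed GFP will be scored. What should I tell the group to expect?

Patchy transfection would normally worry me, but scoring only green cells deals with it. I keep coming back instead to the family member, because a cell without the protein isn't necessarily a cell without the activity. If the activity is already ample, even a normal addition might be too much.

So if these kinases share substrates, wild type may cause as much apoptosis as the variant, and we'd dismiss a mutation that matters. I can't promise that outcome, since both the masking and its mechanism are conjecture here.

I'll tell the group that a tie is possible and wouldn't clear the variant, because a redundant paralog can hide a toxic gain of function by making wild type lethal too. I'll run all three plasmids after control siRNA and after paralog siRNA, given a day ahead at a dose that vector cells tolerate. Parallel wells will go for blots of depletion and expression. After scaling to each siRNA's vector value, I'll look for wild-type apoptosis dropping to background while the variant's stays high.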